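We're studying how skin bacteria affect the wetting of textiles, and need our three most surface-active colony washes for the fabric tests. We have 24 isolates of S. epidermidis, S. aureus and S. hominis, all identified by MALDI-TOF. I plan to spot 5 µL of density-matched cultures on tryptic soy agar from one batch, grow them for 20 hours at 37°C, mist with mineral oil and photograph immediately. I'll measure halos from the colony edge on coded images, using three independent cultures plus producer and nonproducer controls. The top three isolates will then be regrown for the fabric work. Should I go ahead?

Oil misting should help identify producers, but I am less confident that it will put your best three washes at the top. A halo reports how far surfactant has travelled across agar. That is a reasonable measure of output when related strains release the same mobile compound, as with a Pseudomonas strain and its mutants. Your three species probably release differing mixtures of phenol-soluble modulins, peptides that vary in size, aggregation and stickiness. A trace of a mobile one could give a wide halo, while a potent mixture retained in the colony could give a narrow halo and an excellent wash. Replicates and producer controls would not expose this, because the misranking would be reproducible.

The other concerns are smaller. Staphylococcal lipases cannot hydrolyse mineral oil, so they should not create false halos that way. One agar batch, immediate photography and coded images deal with most plate and reader variation. Measuring from the edge also removes the direct contribution of colony width, although it cannot correct for differences in mobility.

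Keep your growth conditions, three cultures and controls, but choose the winners by testing the washes themselves. Suspend unmisted colonies in a fixed volume of the liquid intended for the fabric work, and clarify them as you would for those tests. Place 10 µL drops on Parafilm beside a wash of uninoculated agar, photograph from the side after one minute, and measure contact angles on coded images. The 72 washes should take about a day, and the three isolates with the lowest mean angles are the ones to regrow.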